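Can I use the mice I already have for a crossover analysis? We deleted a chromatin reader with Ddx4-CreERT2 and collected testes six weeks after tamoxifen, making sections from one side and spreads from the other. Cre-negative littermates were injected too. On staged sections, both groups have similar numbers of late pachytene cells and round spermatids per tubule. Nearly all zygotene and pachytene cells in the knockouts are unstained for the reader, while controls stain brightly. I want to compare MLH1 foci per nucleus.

Go ahead and score the six-week spreads. A late harvest causes trouble when spermatocytes need the deleted gene to survive or progress. Deficient cells then disappear, those that escaped deletion dominate, and you have to search the first few days after dosing for a usable window. That would show up as reduced pachytene counts with many of the remaining cells protein-positive. Your tubules have normal numbers and nearly all the cells are negative, so the population you want is present and a new time course is unnecessary.

Proceed with an ordinary comparison.

1. Record the negative fraction for each mouse from your sections, because induction varies between animals. Set any exclusion threshold before looking at foci.

2. Stain the spreads for SYCP3 and MLH1, processing knockouts and littermates together. Include H1t to match substages, and the reader antibody if it works on spreads and you have a free channel.

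3. Code the slides so that the scorer does not know the genotype. Choose intact, well-spread mid-to-late pachytene nuclei by their SYCP3 appearance, without looking at MLH1 first.

4. Count MLH1 foci lying on the chromosome axes in a few dozen nuclei per animal. Treat the sex chromosomes consistently, and note any autosomal pairs without a focus.

5. Calculate a mean for each mouse and compare groups using mice as the replicates. Report the difference with its confidence interval, together with the tubule counts and depletion figures.

The long interval also suits your question. Cells in pachytene at six weeks were spermatogonia during dosing, so they have probably gone through all of meiotic prophase so far without the reader. Any change in MLH1 could therefore originate at an earlier step of recombination, and you should describe it as an effect on crossover marking without assigning it specifically to pachytene.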